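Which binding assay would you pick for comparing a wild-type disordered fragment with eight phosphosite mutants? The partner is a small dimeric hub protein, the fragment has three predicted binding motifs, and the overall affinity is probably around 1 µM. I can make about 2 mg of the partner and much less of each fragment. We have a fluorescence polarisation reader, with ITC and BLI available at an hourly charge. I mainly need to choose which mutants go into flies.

I'd use competition fluorescence polarisation. One labelled peptide serves for all nine fragments, and 2 mg of partner is ample.

- Buy a fluorescent peptide covering a known binding motif, and titrate partner against 10 to 20 nM of it to measure its Kd.
- Fix the partner near that Kd, then add each unlabelled fragment in 12 twofold dilutions from about 50 µM. Duplicate 20 µL wells need roughly 4 nmol per fragment.
- Use black low-binding 384-well plates with 0.01% Tween 20, and check that the readings have stopped changing.
- Include wild type on every plate, a motif-dead control and tracer alone. Measure fragment concentrations carefully, at 205 nm if they lack aromatics.

Compare IC50 values relative to wild type, since three motifs binding a dimer won't give one simple Kd. Fragments made in bacteria are unphosphorylated, so alanine mutants will report only the substitution itself unless you treat them with kinase first. Note which changes fall within a motif's whole footprint (for LC8, at least five residues before the anchor and a little after). These can weaken binding directly, and small losses can add up across motifs, so test them singly and combined.

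If the tracer binds too weakly, label the wild-type fragment instead. ITC is worth paying for on wild type and one or two finalists if you need stoichiometry. BLI helps if fragment is very scarce, although avidity can hide differences.

For flies, I'd take the strongest reproducible mutant, an intermediate one and one that binds normally. The last is your cleanest test of phosphorylation, since the others could give phenotypes through weaker binding alone.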